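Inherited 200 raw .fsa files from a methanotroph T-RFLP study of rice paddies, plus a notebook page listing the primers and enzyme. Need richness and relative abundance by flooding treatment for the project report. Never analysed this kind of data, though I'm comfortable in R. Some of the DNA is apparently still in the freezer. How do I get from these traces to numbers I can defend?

You can defend relative fragment abundances, but richness means fragment count, since species share fragments.

1. Recover the sample key, dye and size standard, then size traces in Peak Scanner or R's Fragman. Reject poor ladders and saturated runs.
2. Export peak areas, keeping roughly 50 to 500 bases within the ladder's range.
3. Filter noise and bin at about one base using T-REX or R.
4. Convert to proportions, drop peaks below 1%, and check that conclusions survive 0.5% and 2% cutoffs.
5. Compare richness by treatment and composition with Bray-Curtis PERMANOVA in vegan, treating plots as replicates.

Check that richness doesn't track total fluorescence. Rerun a dozen frozen extracts for reproducibility, and sequence a few before naming taxa, because predicted fragment sizes can be several bases out.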